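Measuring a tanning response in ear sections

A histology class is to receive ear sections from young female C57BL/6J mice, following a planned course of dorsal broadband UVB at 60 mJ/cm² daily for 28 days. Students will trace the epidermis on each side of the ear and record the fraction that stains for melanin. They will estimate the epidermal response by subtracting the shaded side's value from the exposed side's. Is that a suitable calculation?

It is suitable. The shaded side misleads when dermal melanin is measured, because in these mice it drops below unirradiated levels there and inflates the apparent increase. That measurement calls for separate, unirradiated animals.

The class is scoring only the epidermis. Under this regimen, shaded-face epidermal melanin shows no detectable change, which makes it a reasonable reference for that layer. Students should keep dermal pigment outside their outlines, use one threshold for both faces, and average the paired differences across mice, reporting the result as the epidermal increase on the exposed face.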